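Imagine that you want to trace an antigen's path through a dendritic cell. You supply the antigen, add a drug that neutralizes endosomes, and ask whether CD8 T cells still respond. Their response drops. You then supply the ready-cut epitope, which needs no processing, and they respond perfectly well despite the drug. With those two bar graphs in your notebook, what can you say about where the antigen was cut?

You can say surprisingly little until you measure MHC-I. Chloroquine, at 25 µM for three hours, can itself reduce surface HLA-A2 on monocyte-derived dendritic cells. Flood the remaining molecules with epitope and the T cells probably still reach their ceiling. A trickle of processed antigen has no such margin. The evidence here is sparse, and we don't know how much inhibition this explains.

So stain the restricting allele after every drug, under exactly your assay conditions. Take off the background and divide drug by vehicle, donor by donor. Then weaken your peptide control until it matches the antigen response, and test the drug again. If both hold steady, relax. If MHC-I drops, you have shown only drug sensitivity.

Build your pathway argument on inhibitors that keep MHC-I and viability intact. When epoxomicin and MG132 both inhibit, suspect the cytosol and confirm by blocking TAP. And do it all twice, once with LPS accompanying the antigen and once without. TLR4 signalling can make the very same antigen proteasome-dependent, so each state needs its own answer.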